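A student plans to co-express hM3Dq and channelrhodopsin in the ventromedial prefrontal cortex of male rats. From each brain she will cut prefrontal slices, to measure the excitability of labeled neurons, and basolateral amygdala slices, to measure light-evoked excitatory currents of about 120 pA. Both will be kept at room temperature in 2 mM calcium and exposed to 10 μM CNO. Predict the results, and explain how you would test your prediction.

Model answer: One receptor is being asked to act in two locations, with a different output measured at each. A result from the first location cannot settle the second, because a receptor only starts a signal, and local proteins determine what follows. Gq signaling commonly depolarizes cell bodies, but can raise or lower release from terminals.

The prefrontal slices contain cell bodies, which should become more excitable. The amygdala slices contain only their severed axons. Anyone who took the cortical result as validation for both would risk describing a weakened connection as an activated one.

At this synapse, terminal hM3Dq can in fact suppress evoked transmission by about a third, giving a provisional prediction of 80 pA. High release probability cannot account for that, since a ceiling would only prevent a rise. The mechanism is unknown, and with little evidence and conflicting results among laboratories, the direction must be measured.

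She should record five stable baseline minutes, average the final five in CNO, and calculate 100 × (CNO − baseline)/baseline, applying a two-sided test. Paired pulses 50 ms apart will help, since a falling first current with a rising second-to-first ratio suggests less release. CNO should alter neither measure in channelrhodopsin-only controls. Only an increased current would justify using terminal CNO to activate this pathway.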